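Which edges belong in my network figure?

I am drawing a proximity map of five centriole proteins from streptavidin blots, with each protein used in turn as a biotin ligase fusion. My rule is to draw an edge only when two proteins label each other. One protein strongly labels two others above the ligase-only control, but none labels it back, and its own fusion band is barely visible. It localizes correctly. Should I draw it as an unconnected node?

Draw both edges. Your rule assumes that every protein can be labeled, whereas signal behaves roughly as nearby amount × proximity × readiness to take up biotin. A protein that takes it up poorly will fail your rule however close it sits.

You have already done the most informative experiment by making the missing protein the bait. Its ligase marks the neighbors well but hardly marks the protein it is attached to, which points to a poor substrate.

To check, probe neighboring strips of one blot with streptavidin and an antibody against that protein. Clear antibody bands for the tagged and native forms, with little corresponding biotin signal, show that both are present but poorly labeled.

Then redraw the whole map with arrows from bait to target, accepting strong, specific labeling in either direction. Mark pairs that are negative both ways as unresolved. Do not scale arrows as distances or affinities, or describe them as direct binding. In the legend, say "probable poor substrate," since these blots are qualitative and cannot establish a cause such as inaccessible lysines.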